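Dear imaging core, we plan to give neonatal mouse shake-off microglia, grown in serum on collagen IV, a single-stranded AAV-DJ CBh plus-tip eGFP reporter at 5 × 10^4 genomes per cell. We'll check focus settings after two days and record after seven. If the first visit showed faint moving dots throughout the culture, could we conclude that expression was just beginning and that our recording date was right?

Your interpretation depends on a timetable inherited from a broad class of reagents. When people expect a process to be slow, they tend to read a modest early signal as unfinished, even if their own system is already usable.

Here the timetable is the week commonly allowed for single-stranded AAV, and the faint dots may be exactly the comets you want. They would say nothing about day seven being better. Waiting could cost five days and take you beyond the four days after plating within which this work is best finished.

With your capsid, promoter and dose, these cultures can reach low, uniform, trackable expression within two days, without measurable induction of inflammatory markers. There is no established explanation, and other groups' results are mixed, so make that first visit a proper test.

Bring dishes at your dose and threefold above and below it. We'll count fluorescent cells and take five-minute movies. Set aside virus-only, untreated and LPS wells for Nos2, Ptgs2 and Il1b qPCR. If comets are discrete and the baseline is quiet, move recording to day two and use the lowest dose that tracks well, however faint it looks.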